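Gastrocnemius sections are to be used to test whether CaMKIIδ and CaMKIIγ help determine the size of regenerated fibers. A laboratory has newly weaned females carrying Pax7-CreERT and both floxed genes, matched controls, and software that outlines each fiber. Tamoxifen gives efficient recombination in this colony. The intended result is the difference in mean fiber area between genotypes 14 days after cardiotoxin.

Injure the muscle and let it regenerate completely before the injury you intend to measure. The reason follows from how a fiber gets its size.

Fiber area reflects the fusion and growth of satellite cell descendants, which depend on the protein they contain. Once synthesis stops, the fraction remaining per cell is roughly

F = 2^(−t/h) × 2^(−n),

where t is elapsed time, h is the protein's half-life, and n is the number of divisions. In quiescence, n is near zero, leaving only decay. CaMKII can still be present three months after tamoxifen, so waiting is unreliable. Five divisions, however, would leave about 3% even without decay. A first repair thus starts with protein, which can mask a defect, but should end with depleted stem cells. It also replaces fibers that had intact genes with fibers built from knockout nuclei.

This gives the procedure for all groups, Cre-only controls included:

1. Stop synthesis with tamoxifen on six successive days from four weeks of age, then weekly through experimental week 8. Pilot any later start.
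2. Drive division with cardiotoxin at week 8, and wait until week 16.
3. Test depletion by western blot of myoblasts from a separate cohort's injured muscles, alongside controls. Investigate any remaining signal for unrecombined cells or fibroblasts before continuing.
4. Check function by counting nuclei per differentiated myotube, expecting few large myotubes. Establish baseline fiber area and Pax7-positive cell numbers in tissue.
5. After confirming loss, reinjure the same gastrocnemius in the other mice and measure whole sections 14 days later.

An expected reduction of around an eighth makes six to eight mice per group a sensible start. Because fibers now share the deletion, the difference cannot be assigned to stem cells alone.

The formula is only a guide, since persistence is a preliminary observation and shorter designs have not been directly compared. Let the blot decide when depletion is adequate.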